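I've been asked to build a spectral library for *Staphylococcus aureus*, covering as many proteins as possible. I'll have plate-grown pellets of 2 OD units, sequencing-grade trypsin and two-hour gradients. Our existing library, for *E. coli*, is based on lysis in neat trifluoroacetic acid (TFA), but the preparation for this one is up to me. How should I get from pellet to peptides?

Everything I want sits inside a thick casing, and my only precedent comes from cells with a thin one. Whatever a reagent can't reach tends to be scored as missing. Embryologists meet this when a faint transcript goes unseen in the jaw of a whole mouse embryo but shows in frozen sections, possibly because probes struggle through dense tissue.

Here the obstacle would be the cell wall, and I'd get a library whose gaps passed into every search that used it. That explanation is unproven, but the loss is known: five minutes in TFA at 55 °C can give only a third of the peptides that bead-beating gives in this species. The cells still die and the protein yield looks normal, so only identifications can validate my lysis.

I'll heat each pellet in 500 µL of 2% SDS for 10 minutes at 95 °C, then beat with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s, resting 90 seconds between them. After spinning, I'll clean up 20 µg on magnetic SP3 beads and digest overnight.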